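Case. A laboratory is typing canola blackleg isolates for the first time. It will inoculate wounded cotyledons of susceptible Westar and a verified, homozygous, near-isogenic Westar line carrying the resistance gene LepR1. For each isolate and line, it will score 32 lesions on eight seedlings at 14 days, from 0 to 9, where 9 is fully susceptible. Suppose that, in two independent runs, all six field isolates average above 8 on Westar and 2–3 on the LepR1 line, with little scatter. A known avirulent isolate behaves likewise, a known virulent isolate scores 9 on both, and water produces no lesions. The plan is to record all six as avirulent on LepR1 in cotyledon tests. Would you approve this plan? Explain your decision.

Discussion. A low score means avirulence only if the fungus could have caused disease and LepR1 is what stopped it. With a laboratory new to the test, my first thought is weak inoculum or poor wounding. But every field isolate averages above 8 on Westar, so the spores and the technique work. Water produces no lesions, so wound damage is not being scored as infection.

What else distinguishes the two hosts? A near-isogenic line still carries some donor DNA, and it comes from a different seed lot, so its seedlings could be generally harder to infect. The known virulent isolate scores 9 on both, however, which argues strongly against that. A second, isolate-specific resistance gene linked to LepR1 is conceivable, and that control would not necessarily reveal it. Still, the line is verified, both reference isolates behave as expected, and nothing here points to such a gene. Homozygosity and the small scatter also dispose of segregating seed.

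Could day 14 be too early, making slow isolates look contained? They have already produced nearly maximal disease on Westar by then, and on the resistant line they match the known avirulent isolate. The 32 lesions are not independent, since they sit on eight seedlings, but counting by seedling would leave a gap of five points or more, reproduced in a second run. Neither that nor a beginner's uncertainty between adjacent scores could change the call.

I also wonder about all six giving the same answer. That would be unremarkable if avirulence is common where they were collected, and the virulent control shows that the test can return the opposite result. Even if some were clones, each would still have the phenotype observed. The proposed record makes no claim about population frequencies, gene sequences or stem canker in adult plants.

I am very confident that the evidence supports the wording, and I would approve the plan as it stands. All six isolates should be recorded as avirulent on LepR1 in cotyledon tests.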